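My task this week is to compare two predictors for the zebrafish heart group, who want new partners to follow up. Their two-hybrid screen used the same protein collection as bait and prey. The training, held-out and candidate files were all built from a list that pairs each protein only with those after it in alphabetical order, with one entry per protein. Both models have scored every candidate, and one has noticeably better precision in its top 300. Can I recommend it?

Proteins bind themselves at a far higher rate than they bind an arbitrary other protein, so a model allowed to rank self-pairs can look good without finding partners. That would call for counting those pairs and scoring them separately. But our files pair each protein only with later entries, so self-pairs never entered training, ranking or evaluation. The precision already measures partner finding, and I have nothing to mask. I'll report held-out hits divided by 300 for both models, with the usual uncertainty estimates, and recommend the leader if the gap exceeds the noise.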